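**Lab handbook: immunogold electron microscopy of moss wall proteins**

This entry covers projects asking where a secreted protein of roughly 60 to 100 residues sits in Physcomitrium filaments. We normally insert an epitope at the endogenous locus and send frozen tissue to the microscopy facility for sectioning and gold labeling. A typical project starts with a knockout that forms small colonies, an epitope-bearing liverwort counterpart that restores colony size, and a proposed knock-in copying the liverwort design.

1. **Regard the proposed knock-in as unproven.** Orthologs that substitute for each other may differ in surface charge, processing or packing of their ends. An identical insertion can leave one fully active and the other dead, even at its own locus. How often this happens is unknown. Be especially wary if important residues lie near the site.

2. **Make alternatives at the outset.** Prepare the intended fusion, a shorter epitope and a second position as complementation constructs, and keep the liverwort fusion line in culture. This is the main protection against losing months, because every line of an inactive design will fail.

3. **Test in the knockout before editing the locus.** Include wild type, knockout and untagged complement. Use ln(0.05)/ln(1 − p) lines per construct, rounded up, where p is the fraction of untagged lines that rescue. For p = 0.3, use nine. This gives a 95% chance of at least one rescuer if the tag costs no activity.

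4. **Measure colony area, secretion and protein size.** Measurements reveal partial rescue, while blots distinguish missing or cleaved protein from inactive protein. Replace a design when several lines secrete it intact without recovering growth.

5. **Book the facility only after rescue.** Confirm that the finished knock-in also grows normally. Gold particles mark the epitope regardless of activity, and a disabled fusion can reach the wall, so higher resolution cannot validate it.

6. **Section the liverwort fusion line if the moss fusions fail.** It offers a protein known to function in this tissue. Identify it as a surrogate in every legend, and do not assume foreign proteins generally tag better.

7. **Verify the compartment in unedited moss.** Blot medium, wall and intracellular fractions with an antibody to the native protein. Recognition of denatured protein is sufficient. Include compartment markers and a cytosolic control, since broken cells can contaminate the outer fractions.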